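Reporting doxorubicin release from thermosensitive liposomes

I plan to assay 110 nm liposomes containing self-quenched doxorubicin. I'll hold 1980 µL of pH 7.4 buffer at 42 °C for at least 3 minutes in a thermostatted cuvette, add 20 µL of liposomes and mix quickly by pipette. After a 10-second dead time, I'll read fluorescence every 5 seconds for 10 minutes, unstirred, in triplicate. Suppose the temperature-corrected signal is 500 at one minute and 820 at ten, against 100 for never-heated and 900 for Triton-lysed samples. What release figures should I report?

The drug starts quenched inside the liposomes, so I'll follow it from the pipette. Adding 20 µL at room temperature to 1980 µL at 42 °C cools the mixture by only about 0.2 °C, or 0.4 °C from ice. Provided the buffer itself has reached 42 °C, that is a small, brief disturbance.

Once mixed, could the sample become uneven without stirring? Liposomes of 110 nm settle negligibly in ten minutes. They are also only micrometres apart, a distance free doxorubicin diffuses in milliseconds, so released drug cannot build up around them on a five-second timescale. The thermostatted holder and gentle convection should keep temperature differences small. None of this could plausibly shift the readings by much.

Next, could released drug disappear from the signal? Some may adsorb to the cuvette, rebind lipid or bleach, but hundredfold dilution favours free drug, and chemical degradation at pH 7.4 is slow relative to ten minutes. A loss of 80 units would be needed to shift release by ten percentage points, which seems unlikely with ordinary illumination. Drug left inside stays quenched and is counted by the Triton reference, while the never-heated sample supplies the baseline.

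That leaves a usable span of 900 − 100 = 800. I would report 50% release at one minute, from (500 − 100)/800, and 90% at ten minutes, from (820 − 100)/800, at 42 °C and pH 7.4. I'd count time from liposome addition and state the ten-second dead time, which hides the earliest kinetics but leaves both figures intact.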